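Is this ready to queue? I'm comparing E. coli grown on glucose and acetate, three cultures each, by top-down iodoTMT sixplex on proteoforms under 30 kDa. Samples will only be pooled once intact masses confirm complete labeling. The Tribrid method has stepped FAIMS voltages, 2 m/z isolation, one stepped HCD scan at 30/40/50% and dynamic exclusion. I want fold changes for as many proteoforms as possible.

Best answer: Most people would ask about incomplete labeling, but your check before pooling covers that.

I'd look at the place where two outputs hang on the same dial. If one appears at a low setting and the other needs a high one, a run can look productive while mostly delivering just the first. Your dial is collision energy, and your outputs are sequence fragments and reporter ions. As written, you'll get an impressive identification list with few fold changes, and real responses to acetate will go unmeasured.

Unlike peptides, intact proteoforms hold on to their reporters at energies that sequence them nicely. Expect all six channels for only a quarter or so of cysteine-containing identifications, perhaps more with a balanced pool. Sensible-looking ratios won't alert you.

Before queuing, replace the stepped scan with two on the same precursor, CID at 25% and HCD at 80%. The first identifies and the second quantifies. Despite about 30% fewer identifications, the usable yield should roughly double. Keep only cysteine-containing proteoforms with six reporters, and allow for about four in ten of those with cysteine still failing that filter.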